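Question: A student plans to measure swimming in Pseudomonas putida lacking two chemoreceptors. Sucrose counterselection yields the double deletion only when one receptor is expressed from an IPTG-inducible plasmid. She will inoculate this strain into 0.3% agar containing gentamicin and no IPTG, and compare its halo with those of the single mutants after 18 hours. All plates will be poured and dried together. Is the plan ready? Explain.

Model answer: Differences in agar moisture can spoil swimming assays, but preparing the plates together controls them. The weakness is that failure to obtain something has been taken to mean that it cannot exist. A selection reveals only what is recovered under its conditions. Skewed recombination or slightly slower growth could conceal a viable product, and the actual reason may never be known.

Here that inference keeps a receptor gene in cells meant to lack it. Basal expression would draw the halo toward that of a single mutant, hiding any overlap in function. Gentamicin and the cost of the plasmid could also alter its size, and this would be mistaken for a change in chemotaxis.

She should first find out whether the completed mutant can do without the plasmid. After freezing a reference, she should passage several cultures for several days in rich medium without gentamicin or IPTG, diluting 1:1,000 daily. Replica plating at each passage will identify any sensitive clones, and PCR on the earliest should confirm both deletions and plasmid loss. She should sequence the parent and the strain before and after curing, testing any additional mutation by complementation and by separate disruption in the parent. The verified null then goes into additive-free agar beside plasmid-free controls, with growth measured separately. Depletion is the fallback if healthy, unsuppressed clones cannot be obtained.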